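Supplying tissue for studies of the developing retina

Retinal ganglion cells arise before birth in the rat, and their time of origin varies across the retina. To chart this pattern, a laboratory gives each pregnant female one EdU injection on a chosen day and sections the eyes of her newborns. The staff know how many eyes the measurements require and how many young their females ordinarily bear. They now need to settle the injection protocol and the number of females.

Most people would adopt the customary 50 mg/kg and divide the pups required by the ordinary litter size. However, the whole fetus is exposed, whichever organ is studied. EdU injury accumulates over subsequent divisions, and amounts above about 25 mg/kg can leave fewer young at term than that calculation predicts.

The most useful correction is to begin at 25 mg/kg. Litters are little affected from 10 to 25 mg/kg, and brain neurons remain clearly labeled. Confirm the signal in the first retinas, and refine the staining before considering more EdU.

Next, multiply the untreated mean by the proportion expected to remain, initially about one, to obtain m. With litter standard deviation s and a target of N pups, take the lowest number of females n satisfying n × m − 1.645 × s × √n ≥ N. This gives approximately 95% assurance.

These dose limits are provisional, so compare early births with untreated ones. Any higher dose needs a pilot in which lost litters count as zero. Mice, repeated injections and longer survival each need separate validation.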